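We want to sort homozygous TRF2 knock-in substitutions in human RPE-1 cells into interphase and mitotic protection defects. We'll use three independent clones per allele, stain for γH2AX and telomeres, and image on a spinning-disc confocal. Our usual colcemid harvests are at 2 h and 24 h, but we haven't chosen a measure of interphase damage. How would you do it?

Clonal quirks are the obvious concern, but three independent clones should expose those. My concern is that your mutations touch the timer that would separate the two classes. An early sample represents the starting state only if nothing new has happened yet, and a mutant may not wait as long as its parent.

Telomeres normally withstand about four hours of arrest, but in fibroblasts certain single TRF2 changes appear to cut that below two. If this holds in RPE-1 cells, which needs checking, your early harvest would put mitotic alleles in the interphase class.

Take your interphase measure from untreated nuclei, about 45 per clone in three replicates, for every allele. Include TRF2 knockdown and its wild-type rescue to show that the staining can detect a defect. Keep both colcemid harvests, and work out the excess over wild type within each assay. Where the 2 h spreads show an excess and the nuclei show none, classify the allele as having accelerated mitotic deprotection.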